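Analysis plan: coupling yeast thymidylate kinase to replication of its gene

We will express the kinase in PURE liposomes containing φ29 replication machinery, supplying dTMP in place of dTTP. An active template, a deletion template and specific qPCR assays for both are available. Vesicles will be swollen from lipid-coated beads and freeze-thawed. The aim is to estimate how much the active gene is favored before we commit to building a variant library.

Rationale. Comparing the templates only in separate tubes could overstate their difference in a pool. In guanylate kinase selections using DOPC/DOPE/DOPG/cardiolipin liposomes, kinase-free DNA fails to replicate alone yet replicates substantially beside separately prepared producers. Including 30 mol% cholesterol approximately doubles the producers' advantage in 1:1 mixtures, without eliminating the sharing. Neither the extent of sharing nor the gain from cholesterol is established for thymidine nucleotides, so our primary analysis will test for cross-feeding directly.

Preparation. Because selection rests on a free nucleotide, we will start with DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25/8.5/1.5/30 mol%. Beads will be newly coated, as storing them at −20 °C for over two days can impair the reaction. Each template will be encapsulated separately.

Conditions. Deletion liposomes will be incubated both alone and mixed 1:1 with producers. All freeze-thawing will be finished before mixing, so that this step cannot combine the genotypes. DNase will be present outside the vesicles to remove unencapsulated DNA.

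Measurements. We will sample at the start and end of incubation, inactivate the DNase before releasing the DNA, and quantify each template with its own assay. Fold amplification will be end copies divided by start copies.

Primary comparison. The deletion template's fold amplification in the mixture will be compared with its value alone. Extra amplification in the mixture will show cross-feeding, whatever its route.

Secondary comparison. Within the mixture, active fold amplification divided by deletion fold amplification will give the producers' advantage. A value above one will not be taken as evidence of containment, because producers can lead while supporting their competitors.

Use of results. We will report both comparisons and base the library decision on the advantage measured in the shared suspension.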